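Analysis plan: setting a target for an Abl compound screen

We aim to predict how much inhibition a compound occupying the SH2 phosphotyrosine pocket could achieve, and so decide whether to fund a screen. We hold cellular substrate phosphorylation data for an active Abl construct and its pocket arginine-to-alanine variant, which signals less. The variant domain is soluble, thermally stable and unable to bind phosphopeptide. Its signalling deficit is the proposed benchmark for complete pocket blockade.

The benchmark comes from mutating a domain that also activates Abl through direct contact. A compound would displace ligand but might not reproduce any disturbance that the mutation causes at that contact. Thermal stability cannot exclude such disturbance, so the benchmark could overstate achievable inhibition.

Before using it, we will list interface residues from the active structure, since autoinhibited Abl uses a different contact. We will acquire assigned ¹H-¹⁵N HSQC spectra of both ¹⁵N-labelled SH2 domains, without ligand and under matched conditions, and compute Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Lost peaks and shifts about two standard deviations above the barely moving majority will be mapped onto that structure.

If only the pocket changes, we will retain the deficit as a provisional benchmark.

If the interface changes, binding could account for anything from none to all of the deficit. Funding will then await a substitution that spares the interface, or evidence that ligand stimulates purified wild-type enzyme.

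The evidence for this complication comes from one Fes substitution, so we will not presume it in Abl or treat shifts as proof of weakened contact.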